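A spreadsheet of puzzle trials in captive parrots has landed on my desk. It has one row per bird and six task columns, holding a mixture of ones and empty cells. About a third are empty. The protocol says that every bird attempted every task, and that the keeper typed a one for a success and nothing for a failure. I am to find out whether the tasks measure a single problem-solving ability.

A rushed import would read the empty cells as missing and lose every failure, so I'll code them as zeros.

Could that manufacture misfit? That happens when unknown outcomes are replaced with the likeliest result for each subject and task, removing chance variation that refitting cannot restore. Here every bird tried everything, and each blank records an observed failure. I am predicting nothing.

I'll fit the Rasch model to the complete table, compare observed and expected successes within score groups using Q1, and read the result as usual.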